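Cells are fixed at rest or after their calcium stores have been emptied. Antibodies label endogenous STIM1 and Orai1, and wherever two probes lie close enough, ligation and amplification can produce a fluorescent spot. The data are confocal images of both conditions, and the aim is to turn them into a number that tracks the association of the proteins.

A cell with N spots of mean area a has total positive area A = N × a. New pairs far apart raise N. Pairs crowded below optical resolution could merge their products, raising a instead. Constant N therefore does not establish constant association.

Merging is an untested explanation, and labs differ on whether N rises, so determine the readout empirically. At one fixed threshold, measure N, A, integrated intensity and a = A/N in stimulated and unstimulated controls. Adopt the measure that separates them most reproducibly before analysing test samples.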